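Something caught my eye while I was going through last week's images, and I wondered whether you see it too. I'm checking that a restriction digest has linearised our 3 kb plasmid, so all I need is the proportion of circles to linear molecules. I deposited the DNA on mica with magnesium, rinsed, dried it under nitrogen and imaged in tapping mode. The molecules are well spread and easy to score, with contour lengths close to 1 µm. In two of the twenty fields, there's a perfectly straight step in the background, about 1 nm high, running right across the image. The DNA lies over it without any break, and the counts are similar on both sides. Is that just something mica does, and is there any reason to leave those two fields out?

Yes, that's just something mica does, and there's no reason to leave those fields out. Muscovite is made of layers about 1 nm thick, and when the cleave jumps from one layer to the next, it leaves a step of exactly the kind you describe. Both terraces have the same surface chemistry, which fits with your unbroken DNA and similar counts on either side.

Score those two fields like the rest, including the molecules that cross the step. Your contour lengths are also right for 3 kb. If the step causes shading after flattening, level the image using just one terrace.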